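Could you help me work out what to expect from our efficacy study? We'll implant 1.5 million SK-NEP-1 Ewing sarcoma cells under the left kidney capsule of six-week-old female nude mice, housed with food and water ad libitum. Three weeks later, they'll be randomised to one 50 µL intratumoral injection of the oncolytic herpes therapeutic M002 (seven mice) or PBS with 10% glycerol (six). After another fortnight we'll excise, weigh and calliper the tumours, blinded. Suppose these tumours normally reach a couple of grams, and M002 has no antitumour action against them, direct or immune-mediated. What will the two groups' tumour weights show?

Both groups should have tumours of around two grams, with overlapping weights and no difference beyond chance. These xenografts vary considerably, so with seven and six mice the means could easily differ by a few tenths of a gram in either direction. Calliper volumes should tell the same story.

Randomisation balances starting tumour size on average, both groups receive the same needle injury and injected volume, and blinding keeps the dissection even-handed. With no antitumour action, M002 has nothing left by which to separate them.

Since these tumours may be weighed with the kidney attached, you might wonder whether treated mice could lose weight and yield lighter specimens through having smaller kidneys. A mouse kidney weighs only roughly 0.15 to 0.2 g, however. Even a 20% reduction would remove about 30 to 40 mg, or 2% of the specimen, which is far below the variation between tumours. It could not mimic efficacy, so expect the M002 group to look like the vehicle group.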